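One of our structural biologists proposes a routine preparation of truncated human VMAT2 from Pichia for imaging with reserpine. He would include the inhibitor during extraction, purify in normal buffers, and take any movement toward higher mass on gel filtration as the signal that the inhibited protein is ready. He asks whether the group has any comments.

Adding a tight inhibitor early and trusting it to remain is customary, but here the shifted material is unliganded VMAT2 associated with host cytochrome c oxidase. His readiness test would therefore pass an empty sample. Findings are not uniform across labs, so he should replace that test with an LC-MS measurement of drug per transporter, corrected for free and micelle-associated reserpine. The isolated complex accepts the inhibitor without a proton gradient. He should incubate it with 100 µM reserpine on ice for 2 hours, measure again, and then freeze.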